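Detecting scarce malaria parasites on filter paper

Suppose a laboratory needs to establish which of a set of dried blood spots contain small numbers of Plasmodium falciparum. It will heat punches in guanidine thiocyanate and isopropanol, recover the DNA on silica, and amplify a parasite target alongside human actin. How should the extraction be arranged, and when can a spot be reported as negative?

Each result arises from a mixture of abundant human DNA and very little parasite DNA, which must be released, captured and amplified. It is natural to assume that the two respond alike to extraction, but they can move in opposite directions. At around 2,000 parasites/mL, overnight lysis at 65 °C strengthens actin and leaves parasite 18S undetectable. A positive spot then passes for a valid negative.

Use 3 M guanidine thiocyanate with 16.7% isopropanol by volume. Incubate at 65 °C for one hour for 18S qPCR, or two hours for the roughly 2 kb kelch13 target, and purify without delay. Measure the alcohol accurately, since 10% sharply weakens the parasite signal with little effect on actin.

The overnight loss has been established for one cultured strain in laboratory-made spots, and its extension to field samples remains open. Short lysis prevents it even though the mechanism is unresolved.

Extract a low-density positive spot and a blank with every batch. Report a negative only when both behave as expected and the sample's own actin amplifies.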